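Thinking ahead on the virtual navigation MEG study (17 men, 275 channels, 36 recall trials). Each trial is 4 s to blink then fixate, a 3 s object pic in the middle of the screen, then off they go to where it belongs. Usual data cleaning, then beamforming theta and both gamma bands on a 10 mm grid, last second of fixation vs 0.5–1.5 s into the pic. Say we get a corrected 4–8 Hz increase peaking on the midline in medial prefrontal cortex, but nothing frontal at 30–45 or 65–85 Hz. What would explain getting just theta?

I picture myself as the participant. I blink, settle on the cross and wait. An object appears, I recognise it within a few hundred milliseconds, and then I recall where it belongs. Between 0.5 and 1.5 seconds I am probably still retrieving, with movement at least 1.5 seconds away, so the window catches the intended state.

Could my eyes supply the signal? I might scan the picture or blink again, and both produce low-frequency fields. But I have just had time to blink, the picture is where I am already looking, and cleaning and beamforming both suppress ocular activity. A residual large enough to dominate would usually be strongest near the orbits and extend into delta. A distinct midline cortical peak makes that less likely, though I would check that the unmasked map doesn't grow towards the eyes.

Could I be missing gamma? Quite easily. Theta synchronises broad stretches of cortex, whereas gamma is weaker and more local, and medial frontal sources are hard for MEG to see. My neurons could also shift their gamma bursts to a preferred theta phase without changing average power over that second.

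My likeliest explanation is therefore real frontal midline theta, engaged by retrieving the location and planning the route, with any gamma change too small, brief or phase-dependent to survive this contrast. Nothing requires the bands to rise together. I would report a theta increase with no detectable frontal gamma power change, and test theta–gamma coupling separately.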